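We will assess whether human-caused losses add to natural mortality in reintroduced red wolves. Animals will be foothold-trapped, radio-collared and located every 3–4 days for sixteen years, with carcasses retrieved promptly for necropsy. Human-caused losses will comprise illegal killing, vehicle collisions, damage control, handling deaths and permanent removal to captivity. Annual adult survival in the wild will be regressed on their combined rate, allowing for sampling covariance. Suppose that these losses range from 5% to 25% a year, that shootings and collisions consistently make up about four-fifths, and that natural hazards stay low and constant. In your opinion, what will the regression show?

My first thought is whether both axes count the same events. A wolf removed to captivity is lost from the wild but remains alive. If removals count as losses on one axis and are censored on the other, the slope will flatten and mimic compensation. Yet shootings and collisions consistently supply four-fifths of the losses, so even that mismatch would only shrink the slope by a fifth at most.

I also wonder about poachers destroying collars, since censoring those wolves would inflate survival and understate killing. Those errors move points roughly along the same line, however, and frequent tracking limits them. Shared sampling error could manufacture a negative relationship, but that covariance is already allowed for.

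Real compensation would require natural deaths to fall as human-caused losses rise. With natural hazards low and constant, there is little to offset a twenty-point range. At an illustrative natural mortality of 5%, survival would fall from about 90% to about 71%.

I therefore expect a clear, nearly linear decline, with a slope around −0.9 to −1 if removals count as failures to survive in the wild, or nearer −0.8 if they are censored. That would correctly indicate largely additive losses.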